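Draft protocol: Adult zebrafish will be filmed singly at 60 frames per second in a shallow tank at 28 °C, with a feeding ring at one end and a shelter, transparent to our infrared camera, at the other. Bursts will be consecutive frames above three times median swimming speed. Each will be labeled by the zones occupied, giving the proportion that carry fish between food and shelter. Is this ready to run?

Comments: The protocol lets the fastest moments of a movement stand for its whole route. Whatever happens below a detection limit drops out of the event, even when it covers much of the distance.

A fish could ease away from the ring, burst in open water and coast into shelter, yet be scored as visiting neither. Trips would be undercounted, and others might look like activity at a single goal. This happens with darting rats. For your fish it is a suspicion, which comparing short and extended labels should settle.

Since a burst may be a fragment of a longer swim, add these steps before inferring destinations:

1. Measure counts, speed and duration on the bursts themselves.
2. Add a margin of track on each side, starting at 1 s. That value comes from rats, so adjust it to when burst-aligned speed returns to baseline, and confirm on video.
3. Label both versions as ring, shelter, both or neither.
4. Repeat with half and double the margin, and report burst and extended labels together.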